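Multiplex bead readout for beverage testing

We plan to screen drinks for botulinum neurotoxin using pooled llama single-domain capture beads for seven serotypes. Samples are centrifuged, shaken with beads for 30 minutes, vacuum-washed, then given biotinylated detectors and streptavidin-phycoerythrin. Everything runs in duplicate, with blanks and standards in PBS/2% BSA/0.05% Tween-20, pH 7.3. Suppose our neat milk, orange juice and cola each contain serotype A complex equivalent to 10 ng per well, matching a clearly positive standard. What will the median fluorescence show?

Your standards meet the beads at pH 7.3 with blocker and detergent, whereas your samples meet them in undiluted drink. Milk is near pH 6.7, but orange juice is roughly pH 3.5 to 4 and cola roughly 2.5, close to conditions used to elute antigens from antibodies. A small volume of bead buffer is unlikely to neutralise juice and may not neutralise cola. Even a single-domain antibody that stays folded can lose binding when its contact residues are protonated.

This error won't cancel against buffer standards. Washing restores the pH for detection, but also removes whatever failed to bind, and duplicates will agree on the same low value. A severalfold or greater loss is plausible at such acidity.

Centrifugation could also remove analyte associated with pulp or cream, and milk proteins and fat could hinder capture. I would expect these losses to be partial, since the soluble complex itself won't pellet in a clarifying spin.

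The three drinks are therefore unlikely to match the 10 ng standard. Expect milk to be positive on the serotype A beads, though probably somewhat reduced, and juice and cola to be markedly lower, possibly near blank and falsely negative. The exact losses depend on your antibodies and need measuring. Neutralise and dilute samples in well-buffered BSA/Tween diluent before centrifuging and adding beads, confirm the pH, and use blanks and standards in each similarly treated drink. Check recovery with control material added before processing, and establish each drink's detection limit before trusting a negative.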